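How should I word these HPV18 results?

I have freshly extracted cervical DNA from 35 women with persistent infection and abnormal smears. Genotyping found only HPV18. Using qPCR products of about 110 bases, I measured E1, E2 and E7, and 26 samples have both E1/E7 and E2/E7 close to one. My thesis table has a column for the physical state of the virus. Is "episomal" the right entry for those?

For now, write "no disruption detected at the E1 or E2 targets." You have inspected about 220 bases of the several thousand in which the circle can open. A break elsewhere, including in either late gene, leaves both ratios normal.

To fill in that column, design HPV18-specific primers and hydrolysis probes for five 1–2 kb tiles spanning E1, E2, E4/E5, L2 and L1 with as little space between them as possible. Add an E6/E7 reference of comparable length, so that shearing affects everything alike. Run the reactions separately with longer extension, giving each a standard curve and an efficiency check.

Then calculate R = lowest tile count ÷ E6/E7 count. Enter "integrated" below 0.1, "mixed" from 0.1 to 0.9, and "presumed episomal" above 0.9. Lower that last boundary if repeated intact controls dip under it. The wider coverage should recover most integrations that a short target misses, with few false alarms.

Keep the word "presumed," because abundant episomes or full-length tandem integrants can still give normal ratios, and confirm a subset by junction sequencing.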